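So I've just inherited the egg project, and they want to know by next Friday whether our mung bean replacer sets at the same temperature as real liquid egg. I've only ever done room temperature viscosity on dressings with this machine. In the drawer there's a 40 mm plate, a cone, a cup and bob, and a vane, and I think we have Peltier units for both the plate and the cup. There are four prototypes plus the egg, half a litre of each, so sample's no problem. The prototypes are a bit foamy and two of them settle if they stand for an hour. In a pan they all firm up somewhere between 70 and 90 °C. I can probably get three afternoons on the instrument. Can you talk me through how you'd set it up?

I'd run a small oscillation temperature ramp in the Peltier cup and bob. The deep sample is less affected by settling and drying than a thin layer on the plate.

- Remove foam by resting the samples overnight in the fridge, then stir gently just before loading. Blend and strain the egg.
- Fill to the mark, lower the bob and cover the surface with light mineral oil.
- Hold at 45 °C for five minutes, then heat to 95 °C at 1 °C/min, using 1 Hz and 0.5% strain. Noisy readings while it's liquid are normal.
- Define setting as the temperature where G′, the stiffness, climbs most steeply on a log plot. Report G′ at 90 °C too, since samples can set together yet differ in firmness.
- Cool before lifting the bob, then soak both parts in detergent.

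Allow about 75 minutes per run. Use the first afternoon for egg twice and one settling prototype, finishing with a strain sweep to check that G′ is still flat at 0.5%. The other two should just complete duplicates of everything. Expect egg to set around 70 °C, and agree beforehand what counts as the same, perhaps within 2 °C.

Switch to the vane if gels slip (G′ suddenly drops) or particles jam the gap, and rerun the egg that way too. The plate, with a 1 mm gap and oiled edge, is quicker but best for samples that don't settle.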